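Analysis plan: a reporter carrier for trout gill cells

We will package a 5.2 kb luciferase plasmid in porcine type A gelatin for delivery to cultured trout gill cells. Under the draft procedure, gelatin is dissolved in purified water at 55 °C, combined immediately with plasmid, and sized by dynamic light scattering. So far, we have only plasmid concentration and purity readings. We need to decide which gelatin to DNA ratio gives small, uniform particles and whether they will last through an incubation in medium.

The draft needs one amendment before any sizing: the gelatin will cool to 37 °C before it meets the plasmid. Mixing at 55 °C can more than double the diameter and greatly broaden the distribution, so we could wrongly reject useful ratios. Compact packing may require gelatin helices that are lost above about 40 °C, although this is unproven.

1. We will dissolve gelatin at 55 °C in purified water near pH 6, without added salt. Each concentration will equal the mass ratio multiplied by the DNA concentration. With plasmid at 100 µg/mL, ratios of 20:1 to 100:1 require 2 to 10 mg/mL.
2. We will equilibrate both solutions at 37 °C, add DNA to an equal volume of gelatin, and vortex at maximum speed for one minute.
3. We will plot diameter, polydispersity index (PDI) and zeta potential against ratio. We will select a measured ratio slightly to either side of neutrality, aiming for 150–200 nm and a PDI near 0.2. We will not interpolate, because neutral mixtures between two good ratios can aggregate.
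4. We will stabilize the assembled particles with four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C, reserving an uncycled portion. Heating is useful at this stage and avoids crosslinkers that could bind DNA covalently.
5. We will count both portions by nanoparticle tracking before and after four hours in medium at 37 °C, and also at our trout culture temperature. Retention will be the final count divided by the initial count. Cycling should improve it severalfold, though more than half may still be lost at 37 °C.

Support for these conditions covers few materials and ratios, and the advantage of 37 over 23 °C is uncertain. We will therefore compare mixing at 23, 37 and 55 °C with our gelatin, and check expression in gill cells separately.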